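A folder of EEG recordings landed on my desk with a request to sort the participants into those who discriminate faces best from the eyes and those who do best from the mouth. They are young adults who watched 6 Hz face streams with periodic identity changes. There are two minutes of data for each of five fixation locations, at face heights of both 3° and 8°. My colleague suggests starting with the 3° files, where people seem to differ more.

Those differences could just be weak responses hovering around threshold. With 3° faces and this little recording time, I expect only about one person in seven to be significant everywhere. Most will pass at some locations and fail at others, which noise alone can produce. That pattern establishes neither a preference nor that fixation has stopped mattering.

So I will count detections before sorting anyone. At each size, I will find the share whose summed occipitotemporal identity response exceeds z = 1.64 at all five locations, and set aside any size where most fail somewhere. The 8° files should survive, since detection stops climbing near 6.7°.

In the retained data, I will take each person's five baseline-corrected amplitudes and flag any above their median plus 2.5 scaled median absolute deviations. Many people may have no standout location, and those who do need a repeat recording before I label them.

For future sessions with a single location, I will suggest 6.7° faces fixated just below the nasion, while noting that the case for that location remains slim.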